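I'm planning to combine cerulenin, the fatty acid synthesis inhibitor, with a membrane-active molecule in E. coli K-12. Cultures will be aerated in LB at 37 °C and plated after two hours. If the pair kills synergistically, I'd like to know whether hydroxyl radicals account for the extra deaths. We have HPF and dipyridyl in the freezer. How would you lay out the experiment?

Build it around oxygen. Run solvent, each drug and the pair aerobically and anaerobically, all without dipyridyl, and measure survivors and HPF. Grow the anaerobic inocula without oxygen, seal them in argon-purged LB, and include an obligate aerobe to reveal leaks.

Dipyridyl is a poor foundation because it could become a third partner in your synergy. At doses that leave counts intact, it amplifies killing, probe signal and DNA damage from at least one membrane-active agent, SM10, in aerobic E. coli. Experience elsewhere is mixed, with some labs finding that it protects against other agents.

To check yours, repeat the four aerobic treatments at 0, 250 and 500 µM in three independent cultures, with dye-free blanks. Drop it if deaths increase or fluorescence doesn't decline, and interpret unchanged killing only if fluorescence reaches baseline.

Losing synergy anaerobically would merely suggest radical involvement, since metabolism changes too. If synergy remains, the aerobe doesn't grow and HPF is faint, pursue a mechanism that doesn't need reactive oxygen.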